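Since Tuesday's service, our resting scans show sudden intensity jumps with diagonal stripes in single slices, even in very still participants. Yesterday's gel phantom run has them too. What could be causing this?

This sounds like RF spiking. A brief electrical discharge during readout corrupts a point in k-space, which becomes stripes across that slice. The phantom rules out your participants, and the timing points to the service. The likely sources, in order, are:

- A gradient cable, connector or metal fitting was left loose and arcs under EPI vibration. The engineer needs to find and secure it.
- A coil plug is poorly seated or damaged. Reseat it, check the bore for stray metal, and try another head coil.
- Something in the room is discharging, such as a failing bulb or reconnected equipment, or low humidity is causing static. Switch off lights and peripherals, and check humidity against the site specification.

To separate these, run your usual EPI on the phantom for ten minutes per condition, changing one thing at a time. Plot each slice's background intensity over time and count the jumps. If they persist with another coil and peripherals off, suspect the scanner itself.

Call the engineer today, send the phantom images and a pre-service comparison, and request a spike test. Pause scanning until cleared, since arcing can damage hardware, and get a clean, full-length phantom run before restarting.

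Flag everything acquired since Tuesday and inspect it before motion correction, as FD can miss spikes. Censor occasional affected volumes before filtering, and rescan heavily affected participants.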